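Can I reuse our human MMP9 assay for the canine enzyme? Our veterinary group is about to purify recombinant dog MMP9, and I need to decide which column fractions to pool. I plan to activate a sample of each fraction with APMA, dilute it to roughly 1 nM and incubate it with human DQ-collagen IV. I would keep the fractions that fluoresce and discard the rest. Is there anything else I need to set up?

Set up DQ-gelatin wells before you discard anything. An MMP9 preparation can be active and still look dead on human DQ-collagen IV. That is what to expect from the mouse enzyme at about 1 nM, although human MMP9 works well there. I can't say which the dog enzyme will resemble, so check with your main protein peak.

Test the activated peak fraction and human MMP9 at 1 nM on each DQ substrate at 25 µg/ml, including blanks without enzyme. Follow gelatin for 30 minutes at 485/520 nm, and read collagen at 495/515 nm after three hours at 37°C. Also include enough dog enzyme to reach at least the human enzyme's initial rate on gelatin.

If the human control cuts gelatin alone, look at your collagen stock and reader. If the dog enzyme cuts collagen, you can screen at the dose that worked. If it cuts neither substrate, repeat the activation or make a fresh batch. If it cuts only gelatin, it is active, so screen all the fractions on gelatin and pool from those readings.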